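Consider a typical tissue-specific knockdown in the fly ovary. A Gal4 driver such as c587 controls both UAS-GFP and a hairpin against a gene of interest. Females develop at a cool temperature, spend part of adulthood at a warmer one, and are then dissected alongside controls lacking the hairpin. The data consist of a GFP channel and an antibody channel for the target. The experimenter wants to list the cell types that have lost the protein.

Visible GFP requires enough recent Gal4 activity to exceed a detection threshold. Protein loss requires enough hairpin, now or earlier. These conditions differ, so GFP-negative cells can be depleted. This probably explains why c587 can deplete cap cells alongside escort and early follicle cells, even with 18°C rearing and an adult shift to 29°C.

Antibody intensity, however, is approximately background plus a constant times protein abundance. With matched staining and imaging, the constant cancels:

Fraction remaining = (knockdown − background) / (control − background).

Build the list from this ratio for each cell type, including those without GFP.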